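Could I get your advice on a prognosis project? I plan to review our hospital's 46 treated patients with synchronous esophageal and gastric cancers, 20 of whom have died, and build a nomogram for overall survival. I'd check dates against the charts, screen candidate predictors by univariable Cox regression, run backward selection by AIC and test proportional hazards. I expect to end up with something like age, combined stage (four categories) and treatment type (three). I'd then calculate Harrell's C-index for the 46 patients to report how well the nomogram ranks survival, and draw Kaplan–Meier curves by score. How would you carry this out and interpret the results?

Let's ask what this recipe normally runs on. Stepwise Cox models and nomograms behave best in cohorts with hundreds of deaths, where coefficients are stable and performance on the training patients approximates performance on new ones.

We have 20 deaths. Age takes one coefficient, stage three and treatment two, so we have about three deaths per coefficient, before counting the candidates we screened and discarded. Selection will favour chance patterns, and the C-index will then reward us for fitting them. Would that change our conclusion? Quite plausibly: as a rough estimate, optimism could be 0.05–0.10 or more, enough to turn an impressive 0.78 into a modest 0.70 or below. Kaplan–Meier curves by score reuse the same deaths, so their separation provides no independent confirmation. Checking dates and proportional hazards doesn't fix this.

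We also rely on predictors being known when the clock starts. If treatment means therapy eventually completed, patients had to survive to enter some categories. That matters if treatment took months, and we can avoid it by using the initial plan.

So we should expect the apparent C-index to overstate predictive ability. We would prespecify about two coefficients, perhaps age and a collapsed stage, with ridge shrinkage. We would then bootstrap about 1,000 times, repeating every modelling step, including any screening and selection we retain, and report the optimism-corrected C-index, its uncertainty and the calibration slope. We should present the model as exploratory, and validate it in other hospitals' patients before using a nomogram for individual prognosis.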